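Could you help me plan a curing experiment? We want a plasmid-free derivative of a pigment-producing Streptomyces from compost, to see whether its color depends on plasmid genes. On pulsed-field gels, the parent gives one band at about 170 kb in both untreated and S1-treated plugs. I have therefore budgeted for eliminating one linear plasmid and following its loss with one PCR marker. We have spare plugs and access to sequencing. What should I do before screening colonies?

Establish how many replicons occupy that band, using a specific probe for each on a blot that includes the wells. A circle near 170 kb could be trapped in the untreated well and join the visible band after S1. Your marker could then disappear from a colony that still carries a plasmid. Work in this order.

1. Rerun equally loaded treated and untreated slices. A stronger or broader band after S1 hints at overlap, but loading and copy number also affect intensity.

2. Sequence the parent to find probe targets. Follow up every contig that joins neither the chromosome nor a known plasmid, particularly any with replication genes. Deep coverage alone will not resolve the replicons.

3. Run PCR outward from the ends of each possible circle, and sequence the junction.

4. Make a unique probe for each replicon, exclude cross-hybridization, and blot both lanes with their wells attached. A retained circle appears in the well without S1 and at the band with it. A linear plasmid appears at the band in both lanes. Do not rely on a replication probe borrowed from another plasmid, which could miss a divergent replicon.

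5. Test topology separately, since some circles also band untreated and laboratories differ in what they see. Cut each plasmid once, far from any putative ends. A 170 kb circle should give one 170 kb fragment, whereas a linear molecule cut 60 kb from an end should give 60 and 110 kb. One probe may reveal only one piece. An enzyme that cuts the chromosome but spares a retained circle should leave that signal in the well.

6. Match every replicon to the gel, remembering that a linear plasmid's contig can be shorter than the molecule.

Then screen colonies with one marker per confirmed replicon. Until then, describe the parent as having at least one plasmid of about 170 kb, possibly linear, with co-migration not excluded.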